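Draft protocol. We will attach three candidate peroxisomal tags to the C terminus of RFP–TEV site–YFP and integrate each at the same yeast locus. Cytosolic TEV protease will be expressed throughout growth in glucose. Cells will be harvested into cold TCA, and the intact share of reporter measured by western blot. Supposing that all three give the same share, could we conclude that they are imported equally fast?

Comments. The design assumes that a reaction ends when its substrate crosses a boundary. Wherever the crossing admits bound partners, the enzyme may travel too, erasing the record of what arrived unreacted.

Peroxisomes import folded complexes, so TEV probably enters on the reporter and keeps cutting. A fast tag would lose the intact protein that should distinguish it, and TCA cannot undo cleavage in the living cell. Matching bands could conceal a tenfold difference, so they would not establish equal speed.

Measure location instead. RFP released in the cytosol has no tag and stays out, whereas RFP released inside stays in.

1. Choose one protease level that leaves measurable RFP in both compartments for all three tags.
2. Image live cells by confocal microscopy, with identical settings and no saturated pixels, finding peroxisomes by YFP.
3. Subtract background and divide mean peroxisomal by mean cytosolic RFP brightness to get B.
4. Calculate the imported fraction, f = Bv/(Bv + 1 − v), taking the peroxisomal volume share v as about 0.0085. Rank the tags by f.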